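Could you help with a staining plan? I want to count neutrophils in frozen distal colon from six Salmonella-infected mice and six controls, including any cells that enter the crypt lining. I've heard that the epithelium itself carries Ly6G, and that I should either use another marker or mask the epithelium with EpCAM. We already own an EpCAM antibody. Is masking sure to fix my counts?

No. Masking is untested, and it could hide the intraepithelial neutrophils you want to count. It is the first thing to try only when counts have to be based on Ly6G.

The problem itself is real. Mouse distal colonocytes make Ly6G and stain strongly without any infection, so Ly6G alone cannot measure infiltration there.

Neutrophil elastase is a workable alternative in frozen colon. Order a conjugated antibody, incubate your fixed, permeabilised and blocked sections overnight at 4 °C, and count elastase-positive cells, crypt lining included, at matched positions in all twelve mice.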